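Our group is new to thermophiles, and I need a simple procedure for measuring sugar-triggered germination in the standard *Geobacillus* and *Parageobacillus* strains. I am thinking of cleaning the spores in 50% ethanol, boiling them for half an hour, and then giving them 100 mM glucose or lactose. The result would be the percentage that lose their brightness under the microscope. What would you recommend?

Drop the boiling. Your ethanol cleanup already activates these spores, and boiling them afterwards essentially abolishes their response to both sugars, even though either treatment works alone. Responsive strains would look unresponsive.

Wash the harvest once in water, leave it in 50% ethanol for 1 h at 25 °C, and follow with four water washes, without Tween. Save boiling for stocks washed only in water. Put your ethanol-cleaned spores straight into buffered sugar for 4 h at 55 °C, and report the percentage that turn dark or grey.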